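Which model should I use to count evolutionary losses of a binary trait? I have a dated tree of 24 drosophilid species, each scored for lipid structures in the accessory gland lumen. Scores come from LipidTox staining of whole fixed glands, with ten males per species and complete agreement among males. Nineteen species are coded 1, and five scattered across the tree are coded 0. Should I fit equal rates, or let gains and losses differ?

All five of your zeros come from unopened glands. In some species the wall can keep dye out of the lumen, and it would do so in all ten males. Each false zero on an isolated tip can add a spurious loss under either model.

Recode those tips as "?" for now. That leaves no confirmed absences, so you cannot yet infer any loss.

Then puncture fixed glands from those five species and restain, including a punctured positive species to check that the structures survive. Make sure the contents remain, and image near the hole. Also examine the lumen by differential interference contrast (DIC), and stain opened glands with LysoTracker Deep Red (1:100, one hour), which labels these structures without being lipid-specific.

Assign 1 if luminal structures take up LipidTox. Assign 0 if exposed contents fail with both dyes and DIC shows no matching structures. Keep "?" for disagreements, and then compare your models. Dye exclusion has no established frequency, so an assumed error rate cannot replace checking these species.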